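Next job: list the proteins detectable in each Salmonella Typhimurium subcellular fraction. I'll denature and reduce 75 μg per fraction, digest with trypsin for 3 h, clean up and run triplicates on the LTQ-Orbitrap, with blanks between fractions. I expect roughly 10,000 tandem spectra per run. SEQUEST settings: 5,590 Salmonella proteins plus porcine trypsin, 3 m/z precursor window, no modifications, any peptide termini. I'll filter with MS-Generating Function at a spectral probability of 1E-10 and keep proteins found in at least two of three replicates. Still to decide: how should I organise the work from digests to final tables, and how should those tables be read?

A fixed spectral probability cutoff relies on the search space being modest, so your wide window and unrestricted termini deserve a quick calculation. Your database holds roughly two million residues. At 1E-10, that gives roughly 0.0002 chance matches per spectrum, or two per run, already allowing any starting position. Even a tenfold allowance for the window gives about twenty among probably thousands of accepted spectra. Few would hit the same protein in two replicates, so this small bacterial database suits the filter.

Fractionation also relies on clean separation, which is never complete. Abundant ribosomal proteins and porins will appear in several fractions, but that limits localisation claims without invalidating a detection list.

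Go ahead as planned. Digest the fractions in parallel, run each fraction's triplicates together with blanks between fractions, and inspect the blanks for carryover. Search and filter every run identically, adding reversed decoys to report the error rate. Remove trypsin, group proteins sharing all their peptides, and apply the two-of-three rule within each fraction. Tabulate unique peptides, spectral counts and replicates detected, flagging single-peptide entries. Read the tables as reliable lists of proteins detectable in each preparation. A missing protein may simply be unsampled, and because you loaded equal masses, counts suggest relative enrichment rather than each compartment's share of a protein.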